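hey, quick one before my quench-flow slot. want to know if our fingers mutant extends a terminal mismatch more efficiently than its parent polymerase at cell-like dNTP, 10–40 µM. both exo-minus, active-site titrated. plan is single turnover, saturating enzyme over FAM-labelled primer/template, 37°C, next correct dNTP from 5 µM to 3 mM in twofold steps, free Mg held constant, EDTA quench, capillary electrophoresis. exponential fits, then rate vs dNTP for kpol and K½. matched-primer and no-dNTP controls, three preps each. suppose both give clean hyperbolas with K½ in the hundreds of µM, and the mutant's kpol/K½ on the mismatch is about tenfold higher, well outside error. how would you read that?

Your electrophoresis signal counts labelled primers that have become longer, so the question is whether anything besides mismatch extension could make that product faster in the mutant. Removal of the mismatched base followed by resynthesis is unlikely with exo-minus enzymes and only the next nucleotide supplied, and the no-dNTP control should expose contaminating nuclease. A little correctly paired substrate would give a small fast phase, rather than dominate the reaction. Primer or template slippage is possible in some sequences, but that would be a route to extending the mismatch and would leave your comparison intact.

Differences in active enzyme or DNA binding could mimic a catalytic advantage, but active-site titration and saturating single-turnover conditions address those. Holding free magnesium constant prevents millimolar dNTP from creating a false plateau through chelation. EDTA can let some already bound nucleotide react after mixing, although that should matter little on the usually slow timescale of mismatch extension.

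The remaining issue is whether kpol/K½ describes your concentration range. The observed rate is kpol times dNTP concentration, divided by the sum of K½ and that concentration. With K½ in the hundreds of micromolar, 10–40 µM lies in the nearly linear region. For illustration, K½ values of 200 µM for the mutant and 800 µM for the parent would turn a tenfold efficiency advantage into roughly ninefold at 40 µM. Your titration also covers that range directly, and none of this requires K½ to be a true binding constant. The matched-primer data will show whether the gain is specific to mismatches.

I would go ahead as planned. Given those results, I would be quite confident that the DNA-bound mutant extends this mismatch roughly ten times faster than its parent at cell-like dNTP concentrations under your assay conditions.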